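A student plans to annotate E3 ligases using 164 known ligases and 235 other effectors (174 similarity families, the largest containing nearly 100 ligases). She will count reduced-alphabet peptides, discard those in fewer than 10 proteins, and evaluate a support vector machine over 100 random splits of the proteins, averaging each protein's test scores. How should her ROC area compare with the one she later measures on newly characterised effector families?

It helps to follow one ligase from the dataset to the final score. About six times in ten it belongs to the single largest family. Recoded and cut into peptides, it shares many of them with nearly a hundred relatives, so those peptides easily pass the ten-protein filter. A ligase from a family of one or two fares differently. Its distinctive peptides are discarded, leaving only those that are widespread or happen to occur in big families. The features already lean towards describing one family.

Next comes the split. Because proteins are assigned individually, a test member of the big family has dozens of relatives in training every time, and the machine can score it correctly by recognising family membership alone. Members of smaller families, including non-ligases, often get similar help. Averaging over 100 splits removes the noise of splitting but keeps this advantage, since it is present in nearly every split.

Finally, the ROC area counts each protein equally, so that family supplies about 60% of the ligase versus non-ligase comparisons. If its members ranked perfectly and every other ligase ranked at chance, she would get roughly 0.6 × 1 + 0.4 × 0.5 = 0.8 with no ability to recognise a new ligase family. Relatives within the smaller families could lift that to 0.9 or more. A newly characterised family arrives with no such relatives, and only features shared across ligase families can help it. Reduced alphabets may capture some, but bacterial E3 ligases include unrelated folds.

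You should therefore expect her cross-validated area to be substantially higher than the later one. As a rough guess, it will be 0.9 or above, against perhaps 0.6–0.75 on new families, and chance performance is possible. She should hold out whole families, filter peptides within each training set, and weight families equally or sample one member of each in both training and scoring. Reporting the result with and without the largest family, with an interval from resampling families, will give a much fairer forecast.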